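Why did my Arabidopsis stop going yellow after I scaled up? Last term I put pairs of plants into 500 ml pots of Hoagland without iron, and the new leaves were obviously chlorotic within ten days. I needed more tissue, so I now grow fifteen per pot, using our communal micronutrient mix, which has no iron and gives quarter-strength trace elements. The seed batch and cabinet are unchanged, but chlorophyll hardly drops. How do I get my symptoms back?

Go back to one or two plants per pot, restore normal Hoagland micronutrients except iron, and get your extra tissue from extra pots.

Part of the yellow colour appears to come from manganese and zinc, which enter through transporters that roots switch on when short of iron. Both of your changes cut the supply of those metals. Each plant's allowance is concentration × volume ÷ number of plants, so yours now get one quarter × two fifteenths, or one thirtieth, of what they had. Hunting for stray iron would leave that shortfall untouched.

Around 400 ml per plant gives strong chlorosis, and five plants in your pots, at 100 ml each, should still be clearly affected. Keep sulphate adequate and use one renewal schedule throughout. Don't leave solution unchanged just to use up iron, as manganese and zinc may dwindle too.

The supporting evidence is limited, so confirm the fix by measuring young-leaf chlorophyll against equally spaced plants given iron. Should they remain green, test the leaves for all three metals, since colour alone doesn't prove contamination.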